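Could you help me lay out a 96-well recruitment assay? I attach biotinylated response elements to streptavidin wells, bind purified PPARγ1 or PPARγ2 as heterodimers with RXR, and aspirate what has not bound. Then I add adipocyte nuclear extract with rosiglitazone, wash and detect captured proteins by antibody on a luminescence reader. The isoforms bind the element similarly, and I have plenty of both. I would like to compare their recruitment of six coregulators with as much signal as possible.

Spend your first plate finding how much of each heterodimer to use. Your wells work like a bead pulldown, where extra factor can cost you coactivator signal even below DNA capacity and after aspiration. Similar DNA binding does not prevent the best doses from differing several-fold. The evidence for this is narrow, so let the plate show whether your proteins behave that way.

1. Settle the DNA coating, extract amount, volume, agonist, incubation and washes.
2. Prepare seven twofold dilutions of each heterodimer, plus wells without it, and take them through every step.
3. In parallel wells, detect an established shared coactivator such as MED1, a second known coactivator, and retained PPARγ through a common epitope. Ideally, keep the benchmark outside your six candidates.
4. Give each isoform the smallest dose that brings blank-corrected benchmark signal near its maximum. Widen the series if either end wins, and confirm that the second coactivator recovers well.
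5. Compare your panel at those doses on one plate, in three independent runs. Report absolute signal and blank-corrected signal divided by retained PPARγ.
6. Recheck any isoform difference one dilution to either side, and then in cells.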